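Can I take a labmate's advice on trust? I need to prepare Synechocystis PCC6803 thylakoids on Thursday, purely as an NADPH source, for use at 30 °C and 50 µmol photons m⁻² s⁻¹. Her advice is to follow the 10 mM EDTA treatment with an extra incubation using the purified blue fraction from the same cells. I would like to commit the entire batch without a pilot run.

Yes, I can, because my strain, temperature and illumination are the ones for which this is known to work. Her blue fraction is phycobilisomes. Membranes stripped of F1 at 10 mM have too few of these antennae left to harvest light well, so EDTA by itself lifts NADPH production by just a third or so. With antennae reattached they go about twice as fast again, roughly level with unstripped, reconstituted membranes uncoupled by FCCP.

What I can't claim is that 10 mM is better than 2.5 mM once the antennae are back. That remains open, but it would matter only if I needed a gentler preparation, and I don't.

On Thursday I'll strip the whole batch at 10 mM and wash it twice with 10 mM MgCl₂ replacing the EDTA. Then I'll mix in phycobilisomes so that a milliliter contains 18 µg phycocyanin, 9 µg allophycocyanin and 5 µg chlorophyll. The tubes will spend 20 minutes wrapped in foil on the bench, and I'll collect the membranes by centrifugation and use them without a pilot.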